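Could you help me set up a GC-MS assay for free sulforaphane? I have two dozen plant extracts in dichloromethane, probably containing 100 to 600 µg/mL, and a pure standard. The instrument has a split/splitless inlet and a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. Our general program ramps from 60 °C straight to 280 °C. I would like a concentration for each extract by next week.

Change the oven program first. Heat converts sulforaphane to 3-butenyl isothiocyanate (3-BITC), and a continuous ramp can destroy some during its minutes in the column. Cooling the inlet cannot prevent that.

1. Run helium at 1.5 mL/min. Hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C and hold for 14 minutes. Extend this hold if sulforaphane has not completely eluted. Only then climb at 20 °C/min to 280 °C and hold for 10 minutes.

2. Use a 225 °C inlet with a 20:1 split. The brief exposure should cost under 1%, whereas splitless injection can cost about a fifth. A much cooler inlet gains little and may collect deposits.

3. Keep the transfer line at 250–290 °C, where you should see no loss.

4. Inject the standard in full scan and plot m/z 113 over the entire run. A broad hump or raised baseline just before sulforaphane, with the 3-BITC spectrum, means column breakdown, so lower the elution temperature. A sharp peak at the normal, early 3-BITC time means inlet breakdown, so increase the split or cool the inlet.

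5. When there is no hump, calculate percent degradation from peak areas as 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], aiming below 1%. While a hump remains, the sharp peak alone understates the loss.

6. Add equal concentrations of an internal standard, such as 2,6-dimethylphenyl isothiocyanate, to calibrants and extracts, and calibrate area ratios across your range. Expect a quantitation limit near 25 µg/mL, and use LC-MS/MS below that. The results exclude protein-bound sulforaphane and unhydrolyzed glucoraphanin.

These settings are not fully validated, and the evidence for column loss is only qualitative. A faster program may work, but first compare its hump and its response relative to the internal standard with those from the 150 °C hold.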